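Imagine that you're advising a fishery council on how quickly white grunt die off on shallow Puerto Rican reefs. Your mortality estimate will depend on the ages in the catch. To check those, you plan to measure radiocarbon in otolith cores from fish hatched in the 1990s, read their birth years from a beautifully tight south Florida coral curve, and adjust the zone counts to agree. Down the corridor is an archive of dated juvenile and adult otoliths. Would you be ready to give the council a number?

You wouldn't yet, because a curve can be beautifully tight and still too high for your fish. In that decade Florida coral sits about five per mil above north Caribbean red hind, and you should expect a similar gap in your grunts until you've checked. Radiocarbon was falling, so the coral reached the fish's value about two years after the fish did. Your ten-year-old becomes an eight-year-old. Feed that shortened lifespan into a longevity-based mortality formula, and the stock appears to die off faster than it does.

So walk down the corridor. Choose eight to ten age-0 otoliths and adult edges spread through the decade, and date each to the middle of the time it took to form. Measure their Δ14C, subtract the coral values and average the differences. Divide by the absolute slope, do the same with the confidence limits, and you have your age error in years. See whether it changes across the decade.

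If it holds steady within about a year, use the coral. If it doesn't, turn to a regional otolith series, which does support white grunt ages in these waters. Leave the zone counts alone until you have made that choice.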